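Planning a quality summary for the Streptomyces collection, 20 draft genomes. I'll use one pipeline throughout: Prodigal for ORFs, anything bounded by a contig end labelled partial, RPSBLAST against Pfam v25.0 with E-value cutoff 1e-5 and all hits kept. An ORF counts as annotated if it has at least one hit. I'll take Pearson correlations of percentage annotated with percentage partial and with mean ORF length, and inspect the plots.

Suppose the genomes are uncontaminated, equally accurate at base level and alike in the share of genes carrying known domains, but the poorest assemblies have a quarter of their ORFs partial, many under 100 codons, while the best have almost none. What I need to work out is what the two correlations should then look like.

Let's start with what Pfam searching was built around: largely complete domains, with enough aligned residues to score well above chance. Our intact ORFs supply that. A fragment under 100 codons often holds only part of a domain, or just a linker, yet it still counts as a whole ORF in our denominator.

For rough numbers, suppose 75% of complete ORFs get a hit and 40% of partials do. Our best assemblies sit near 75%, while those with a quarter partial sit near 66%. If complete ORFs average 330 codons and partials 150, mean length falls from 330 to 285. With contamination, base accuracy and true domain content alike, little else competes with that trend.

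Could we be creating it with the 1e-5 cutoff? A looser threshold would rescue some borderline fragments and soften the slope. To erase it, though, fragments would have to be annotated about as often as whole proteins, and no sensible threshold recovers a domain that is mostly or entirely missing.

Could splitting genes push us the other way? Streptomyces has huge, repetitive polyketide synthase and peptide synthetase genes, and one of these can break into several ORFs that all get hits. But they are a small share of the genes, and their pieces would have to lift the hit rate of partials as a whole above that of complete ORFs. With so many very short partials, that is unlikely. Keeping all hits adds no inflation, since we count each ORF once.

So we should see percentage annotated correlate negatively with percentage partial and positively with mean ORF length. Both should be clear, roughly linear trends if the 20 genomes span the quality range, with the poorest perhaps five to ten percentage points below the best. The two plots are largely mirror views of one effect, the loss of recognisable domains through fragmentation.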